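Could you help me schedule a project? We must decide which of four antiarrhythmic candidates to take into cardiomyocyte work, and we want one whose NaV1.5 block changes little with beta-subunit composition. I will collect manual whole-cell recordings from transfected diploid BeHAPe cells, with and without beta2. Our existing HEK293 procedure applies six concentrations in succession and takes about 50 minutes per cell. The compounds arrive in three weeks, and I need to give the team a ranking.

Your ranking depends on healthy, sealable cells, so change both the preparation and the dosing schedule. BeHAPe cells look good for only about 30 minutes in bath. In a 50-minute series, deterioration could be confused with block at the final doses. Use fewer concentrations per cell, count sealing and stabilization in the half hour, and budget a dish per recording.

Use the waiting weeks to condition medium, because the usual fresh medium and trituration cause seal-blocking blebs, with or without beta2. Culture cells in IMDM with 10% serum for a week beyond confluence, then filter the medium (0.22 µm) and keep it at 4°C.

On the eve of recording, 24 hours after transfection, harvest with Versene. Wash and suspend the cells in conditioned medium, send them directly through 10 µm mesh, and pipette as little as possible. Seed them sparsely, still in conditioned medium, into many dishes.

These precautions are incomplete and only qualitatively supported. Run vehicle-only recordings first to check stability and learn your daily yield before committing to a deadline.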